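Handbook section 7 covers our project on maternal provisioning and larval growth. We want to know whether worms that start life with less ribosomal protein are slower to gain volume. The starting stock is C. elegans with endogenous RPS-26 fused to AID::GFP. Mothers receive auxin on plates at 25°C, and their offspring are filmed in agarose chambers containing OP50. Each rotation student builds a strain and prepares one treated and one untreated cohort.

1. Cross in *sun-1p::TIR1* and make both loci homozygous before testing doses. This driver acts in the germline and early embryo, whereas *gld-1p* can leave hatchlings unchanged even at 1 mM auxin.
2. Give mothers 250 µM IAA for 24 hours from L4, which should lower hatchling protein by roughly a tenth.
3. Compare background-subtracted GFP per body area with untreated hatchlings, because evidence on these drivers is limited.
4. Fit ln(volume) against time at 2.5-6 hours after hatching without auxin, since protein and growth largely recover during L1.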